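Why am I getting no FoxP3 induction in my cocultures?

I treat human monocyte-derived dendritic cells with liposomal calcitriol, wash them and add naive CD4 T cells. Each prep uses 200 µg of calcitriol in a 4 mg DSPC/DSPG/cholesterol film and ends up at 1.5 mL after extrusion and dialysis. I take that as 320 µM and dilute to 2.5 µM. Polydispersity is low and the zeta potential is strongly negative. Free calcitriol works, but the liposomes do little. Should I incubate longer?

Check the dose before changing the timing. You are probably giving about 0.05 µM, because only around 2% of film-loaded calcitriol remains in DSPC/cholesterol liposomes after extrusion and dialysis. Nearly empty vesicles look just as good by light scattering and zeta potential as well loaded ones.

The most useful change is to swap DSPC for unsaturated DOPC, provided you can do without a stiff bilayer. That brings retention to around 60%, a thirtyfold gain. Going cationic with DPTAP leaves the problem as it is.

Next, redo your estimate. Micromolar concentration equals 2.4 times the micrograms of input times the retained fraction, divided by the final milliliters. You get 2.4 × 200 × 0.02 / 1.5 = 6.4 µM now, or 192 µM with DOPC.

Then see whether your target is practical. A 1 mL culture at 2.5 µM needs about 390 µL of your present prep, with all its lipid, but only 13 µL of the DOPC version. Weak preps can still make dendritic cells tolerogenic, yet they tend to top out near 1 µM, which may be too little for clear FoxP3 induction.

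To get the real number, run pre-extrusion and post-dialysis aliquots on a reversed-phase column, measuring both calcitriol and lipid. Divide the final drug concentration by the initial one, adjust for any volume change, and multiply by 100 for loading efficiency. Do the same for lipid. If the lipid came through and the drug did not, lost vesicles are not the explanation.

Finally, dose every prep from its own assay, as the spread among poorly loaded batches can rival the mean. Keep your free drug arm and add lipid-matched empty liposomes for each batch.

Treat 2% and 60% as planning values from a single lab that may shift with your composition and purification. Reassay anything that has sat in the fridge.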